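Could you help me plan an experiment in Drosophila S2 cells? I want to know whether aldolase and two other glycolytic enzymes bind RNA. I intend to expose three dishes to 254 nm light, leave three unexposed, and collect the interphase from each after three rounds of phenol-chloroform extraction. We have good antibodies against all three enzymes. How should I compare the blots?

The customary analysis divides the irradiated signal by the control signal, but a protein can score well without carrying detectable RNA. That happens in HeLa cells, even after repeated extraction. It isn't established for fly cells, so check for it in yours.

Emulsify 200 µL of interphase suspension in guanidinium-phenol with about 7% chloroform. Overlay four parts of 3.75 M lithium chloride in 50% isopropanol. Give it at least four slow inversions, each followed by a minute's rest, since rushing can cost half the RNA. Vortex, spin for five minutes at 14,000 × g, and wash with 95% methanol. Deplete DNA and reprecipitate.

Now comes the deciding test. Hold equal portions at 37 °C for two hours, with and without RNase Cocktail (2 µL per 15 µg RNA, at least 0.2 µL). Blot beside input and unexposed material, probing also for a known fly binder and β-tubulin. RNA slows a protein's migration, so digestion should strengthen a binder's normal-mass band.

Report enzymes that clearly respond this way only after UV, and take the others to an independent in-cell assay.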